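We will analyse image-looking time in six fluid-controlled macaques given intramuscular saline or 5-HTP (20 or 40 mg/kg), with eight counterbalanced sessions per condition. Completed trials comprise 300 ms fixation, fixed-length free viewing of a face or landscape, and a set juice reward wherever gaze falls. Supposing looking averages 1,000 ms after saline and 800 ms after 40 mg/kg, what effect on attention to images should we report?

I first wonder whether the drug changes how much the monkeys want juice, since they are fluid-controlled and serotonin can affect appetite. For that to produce the difference directly, looking at the image would have to influence the reward. Here the viewing period and juice amount are fixed, and gaze can fall anywhere, so looking neither earns more nor brings it sooner. Reduced thirst should mainly change how many trials are started and completed, and the measure uses completed trials. Stable differences between animals cancel because each receives every condition.

Drowsiness is the other possibility I would weigh. Eye closure or lost tracking would need to take up an extra 200 ms per trial to explain the whole effect. Each counted trial begins with successful fixation, which makes gross sedation an unlikely explanation, and the existing eye records will show whether the missing time was spent looking elsewhere. A milder fall in arousal could be how the drug reduces attention, but the reduction would still be real.

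I would report that 40 mg/kg 5-HTP reduced overt attention to the images, measured as looking time, by 200 ms on average, or 20% relative to saline. I would give the six animals' paired changes, with the 20 mg/kg results and the face and landscape values alongside. The pooled means support less looking at images overall, without establishing a specifically social effect.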